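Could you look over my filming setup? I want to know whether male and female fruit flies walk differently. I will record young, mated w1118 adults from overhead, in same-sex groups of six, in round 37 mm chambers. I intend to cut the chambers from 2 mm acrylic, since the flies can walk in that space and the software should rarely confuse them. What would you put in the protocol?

The 2 mm sheet stands out, because it sets your ceiling. Flies walk under it, but their locomotion departs from that at 3 mm, and females shift roughly half again as much as males against normal variation. Easier tracking can therefore cost you an altered sex difference. Let the software occasionally confuse flies: one average per single-sex video, used as one observation, is largely unaffected. Report the band within 3 mm of the wall apart from the centre, as overall averages can conceal changes in males. Cut the chambers from 3 mm sheet.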